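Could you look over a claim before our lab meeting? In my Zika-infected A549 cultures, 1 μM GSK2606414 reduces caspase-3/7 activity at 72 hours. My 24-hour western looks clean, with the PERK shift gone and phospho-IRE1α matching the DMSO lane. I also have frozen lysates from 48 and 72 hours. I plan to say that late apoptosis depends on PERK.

Thaw those lysates first. In this system, the drug spares IRE1α phosphorylation at 24 hours but can partly suppress it at 48 and 72. Evidence is limited, so blot PERK, phospho-IRE1α and total IRE1α at all three times, comparing phosphorylated-to-total IRE1α between drug and DMSO. Don't substitute ATF4 or spliced XBP1, which fade while the sensors stay phosphorylated. If the ratio drops, titrate, but don't count on finding a selective dose. Without one, say that both sensors were affected, and repeat the caspase assay after PERK knockdown.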